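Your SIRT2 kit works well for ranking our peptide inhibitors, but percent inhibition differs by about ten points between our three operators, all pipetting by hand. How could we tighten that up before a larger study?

A ten-point gap usually comes from small differences in timing or inhibitor dilution, and with your rankings holding, the assay itself sounds healthy. We would standardise these steps, in this order:

- Give every well the same preincubation and reaction time. Start and stop with a multichannel, in the same order and at the same pace, and time any development step too.
- Share one inhibitor dilution plate, made in low-binding plastic with fresh tips at each step, since peptides stick and carry over.
- Use master mixes, keep transfers at 10 µL or more where possible, and agree on reverse pipetting with checked pipettes.
- Dilute single-use enzyme aliquots just before use, bring buffers to assay temperature, and keep substrate conversion below about 20%.
- Normalise each plate to its own vehicle and no-enzyme wells, and include a reference inhibitor such as nicotinamide near its IC50, where differences show most.

To find the source, have all three operators test the same three peptides on one day, using both shared dilutions and their own. If only the shared dilutions agree, dilution is responsible. If both differ, watch each other's timing and mixing.

Reasonable targets before scaling up are Z′ above 0.5 and reference inhibition within five points. Should an offset remain, have one person do the timed additions, or spread each peptide's replicates across all three operators.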